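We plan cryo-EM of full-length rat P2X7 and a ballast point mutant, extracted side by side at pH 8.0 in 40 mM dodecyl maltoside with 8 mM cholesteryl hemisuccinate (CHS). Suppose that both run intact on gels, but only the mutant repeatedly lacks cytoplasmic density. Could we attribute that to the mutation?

A single recipe for two proteins raises the question of whether it suits their backgrounds equally. Subjects of different origin can be underrated by a common setting, as when certain Brachyspira isolates burst red cells weakly at one culture density yet strongly at a higher one.

For P2X7, that trouble arises when the rodent recipe is applied to the human receptor, which needs about 17 mM CHS and can lose its cytoplasmic density at 8 mM. Both your constructs are rat, however. The recipe suits that species, your wild type would confirm it, and the substitution is the only difference.

Go ahead with 8 mM CHS. That result would support reporting that the mutation reduces cytoplasmic order in the purified receptor.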